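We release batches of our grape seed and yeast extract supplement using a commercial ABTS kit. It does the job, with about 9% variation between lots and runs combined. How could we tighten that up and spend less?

I'd make the reagent in house and run a retained product batch as a control on every plate. The chemicals are cheap, and the control separates assay drift from real batch differences.

- Mix ABTS and potassium persulfate to final concentrations of 7 mM and 2.45 mM, leave for 12 to 16 hours in the dark, and dilute daily to an absorbance of 0.70 ± 0.02 at 734 nm.
- Fix the buffer, temperature and read time, because grape seed procyanidins and yeast peptides keep reacting after Trolox finishes. Start with 20 µL of sample plus 180 µL of reagent, added by multichannel, and your kit's timing.
- Standardise extraction, using two independent weighings with triplicate wells and a fresh Trolox curve.
- Store the control dry and frozen in single-use portions, and chart its results.

First, test one batch in three preparations on each of three days to see where the variation arises. Around 5% between runs is a reasonable target, but assay changes won't remove manufacturing variation.

Before switching, run about ten batches by both methods and document the validation, since values may shift against your release specification. If you test only occasionally, keeping the kit, reserving one lot and filling each plate may be cheaper.

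If you consider FRAP to save money, first check that the blend reads as the sum of its ingredients, because yeast glutathione could inflate the grape phenolics' signal in that assay.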